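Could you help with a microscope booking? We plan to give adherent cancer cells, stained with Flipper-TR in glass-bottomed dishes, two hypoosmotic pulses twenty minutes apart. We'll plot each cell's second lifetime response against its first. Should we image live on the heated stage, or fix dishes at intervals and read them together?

Brief responses do raise the question of whether a lethal treatment could preserve a readable signal. It can when the detected feature outlasts the specimen and a snapshot holds the information you need. Flipper-TR differences, in particular, can persist in cells stained alive and fixed with paraformaldehyde while swollen.

Your plot, however, needs two responses from the same cell. A cell fixed during the first pulse cannot respond to the second, and separate dishes cannot supply the pairing.

Book the heated stage and image live as usual. Stain with 1 µM probe for 40 minutes at 37 °C, then follow the same cells through baseline, both pulses and the recovery between them.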